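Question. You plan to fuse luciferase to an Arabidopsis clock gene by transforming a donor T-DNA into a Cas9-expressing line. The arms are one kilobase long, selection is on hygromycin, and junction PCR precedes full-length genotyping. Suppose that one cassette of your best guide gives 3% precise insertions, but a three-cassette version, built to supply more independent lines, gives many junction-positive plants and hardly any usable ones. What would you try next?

Model answer. The second construct applies more force to a step that already works. Useful output often peaks at moderate drive, because the steps that finish a product need not keep pace with the one being pushed. Bacteria strongly induced to make the fluorescent protein smURFP, for example, leave most of it without pigment, probably because pigment supply falls behind.

Here cassette number corresponds to induction, and the precise allele to the finished protein. Extra copies of a strong guide may add no cutting, perhaps because Cas9 is already saturated, and can lower precise insertions severalfold while junction positives stay common. Blaming bad luck, or adding a fourth cassette, could waste another generation. Mixing different guides can bring the same loss.

I would return to one cassette of the best guide and get more lines by screening more plants. At 3%, every hundred transformants should supply about three. I would count an insertion only when primers outside both arms amplify the correct full-length allele. Since laboratories report mixed results, I would run the three-cassette construct alongside, measure indels for both, and compare their precise counts with Fisher's exact test.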